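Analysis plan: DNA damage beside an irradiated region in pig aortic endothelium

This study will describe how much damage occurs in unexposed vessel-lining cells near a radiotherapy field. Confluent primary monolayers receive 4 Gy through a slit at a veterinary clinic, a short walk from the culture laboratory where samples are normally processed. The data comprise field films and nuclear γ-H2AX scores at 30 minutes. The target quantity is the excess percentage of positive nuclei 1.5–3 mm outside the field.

The primary estimate will come from dishes held warm and motionless at the clinic, in unchanged medium, and fixed in position. Endothelial cells appear to propagate damage signals by releasing fresh messengers locally. Walking cultures to the laboratory would probably dilute those messengers and understate the response, even well away from the slit. Walked shams cannot account for this, as they contain no radiation-induced signal.

Dishes from each cell preparation will be allocated to four groups: stationary irradiated, stationary sham, walked irradiated and walked sham. All will be fixed at 30 minutes.

The field edge will be defined as two thirds of peak film intensity. Each dish will be scored as 100 × positive nuclei / total nuclei within the target band. Handling bias will equal (stationary irradiated − stationary sham) − (walked irradiated − walked sham). Absolute profiles will accompany border-normalised ones.

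The movement effect has little supporting evidence and may not apply to pig aortic cells, so no external correction will be used. If stationary dishes cannot be obtained, walked results will be reported as probable underestimates.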